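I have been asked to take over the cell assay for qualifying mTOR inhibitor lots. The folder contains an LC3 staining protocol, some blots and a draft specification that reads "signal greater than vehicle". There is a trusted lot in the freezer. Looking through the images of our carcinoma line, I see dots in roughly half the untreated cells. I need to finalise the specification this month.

Those untreated cells make me doubt the draft. If flux is already high, a good lot could speed autophagosome disposal more than production, and I would be failing it for working. The evidence for that comes from just one line at a high dose, so I cannot simply reverse the rule either.

My first job is to see what the trusted lot does at our dose and time, with medium and subconfluent density fixed. I need at least three independent runs to get a range of treated-to-vehicle ratios, for both LC3-II over actin and the percentage of cells with more than 20 puncta.

Suppose both go down. Dying cells or reduced formation could do that too, so I need viability checks, chloroquine alone and chloroquine with drug. I would then require a fall within the reference range, prevented by chloroquine, with phospho-S6 lost in the drug-only sample. A flat or rising signal would mean quarantine and retesting. If the reference fails, or chloroquine alone accumulates nothing, I will void the run.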